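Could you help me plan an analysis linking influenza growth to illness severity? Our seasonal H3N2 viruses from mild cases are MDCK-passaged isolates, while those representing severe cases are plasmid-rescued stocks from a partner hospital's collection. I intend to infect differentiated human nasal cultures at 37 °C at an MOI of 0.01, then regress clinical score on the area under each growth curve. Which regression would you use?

Secure the growth values first. Passaged isolates can trail rescued viruses at 0.01 yet equal them at 0.001, which here would mimic a link with severity. Run triplicate inserts at 0.001, 0.01 and 0.1. Wherever a deficit appears only above 0.001, compare that isolate with an independently prepared, sequence-matched stock at 0.001 and the affected dose. If, as is likely, the preparation is responsible, yours should trail a sound one only at the higher dose. Choose the regression afterwards, and build it on the areas from 0.001.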